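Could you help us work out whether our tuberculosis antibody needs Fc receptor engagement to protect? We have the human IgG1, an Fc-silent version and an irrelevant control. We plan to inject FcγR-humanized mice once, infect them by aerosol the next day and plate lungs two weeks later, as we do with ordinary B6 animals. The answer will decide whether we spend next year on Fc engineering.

Move the harvest to about day 21, and dose every arm on days −1 and 10. Untreated humanized mice can have lower lung burdens than B6 at two weeks, with the gap closing by four. Low controls could squeeze your two versions together and make the Fc seem dispensable. The extra week lets burdens rise, the second injection sustains exposure, and you still finish before the anti-human IgG response expected at four to five weeks. This timing is not a proven optimum, so check that control counts left room to detect protection before judging the Fc.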